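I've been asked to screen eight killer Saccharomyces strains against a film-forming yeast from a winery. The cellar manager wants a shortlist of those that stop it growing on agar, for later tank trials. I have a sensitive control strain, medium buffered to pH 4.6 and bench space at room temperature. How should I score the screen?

My instinct is clearing plus methylene blue, which means rejecting strains on two related observations. Related tests can overlook the same thing. Repeated antibody-based searches for a protein's DNA sites tend to miss the same ones, possibly because the same obstruction defeats each.

For that to hurt me, something I need must lie outside what both tests see. On killer plates, that would be a lawn that stays alive and forms a late white halo of elongated cells. But the manager wants growth stopped, and a thriving, elongated lawn would fail that requirement anyway. Inhibition and death are exactly what conventional scoring measures.

I'll spot all eight on methylene blue lawns of the film yeast and the control, and read clearing and staining around day five. I'll shortlist those that inhibit, label the rest "no inhibition or killing detected", and finish there.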